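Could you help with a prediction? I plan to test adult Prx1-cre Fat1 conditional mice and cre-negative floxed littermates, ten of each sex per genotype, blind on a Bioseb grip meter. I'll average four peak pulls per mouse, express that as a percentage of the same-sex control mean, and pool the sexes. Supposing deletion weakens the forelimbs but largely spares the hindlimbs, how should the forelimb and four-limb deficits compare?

A grip meter records the peak force as the mouse is pulled off the grid. The forelimb test isolates the affected limbs, whereas the four-limb test adds force from the largely normal hindlimbs, diluting the loss. Pooling could blur a sex-specific effect, but the sexes are balanced and the same mice supply both measures, so it shouldn't reverse their order.

Expect a larger percentage deficit in the forelimb test, with four-limb strength closer to controls. As a rough illustration, if forelimbs supply half the combined force, a 30% forelimb deficit becomes about 15% across four limbs. The exact ratio will depend on posture and how the mice share the load.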